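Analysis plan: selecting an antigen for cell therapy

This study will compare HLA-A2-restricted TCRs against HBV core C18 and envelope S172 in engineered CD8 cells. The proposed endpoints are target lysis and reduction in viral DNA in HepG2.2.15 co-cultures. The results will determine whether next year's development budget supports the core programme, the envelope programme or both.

HepG2.2.15 alone could wrongly eliminate the envelope programme. It escapes some S172 receptors, including one known to kill infected HLA-A2 HepaRG and HepG2 cells producing more envelope.

We will therefore try a broader panel at the outset, varying antigen abundance and cellular origin. It will add high-antigen HepG2 and antigen-transfected HLA-A2 HeLa, with corresponding antigen-free controls. A specific response on any target will qualify a receptor for testing on infected HLA-A2 HepaRG. We will allocate the budget after that comparison and keep both programmes open until then.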